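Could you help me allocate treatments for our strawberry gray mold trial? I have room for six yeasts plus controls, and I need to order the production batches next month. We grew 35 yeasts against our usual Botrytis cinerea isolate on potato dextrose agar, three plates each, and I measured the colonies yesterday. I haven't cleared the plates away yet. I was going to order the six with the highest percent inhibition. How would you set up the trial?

Keep those plates, because your six may change. Inhibition cannot tell you which yeasts kill Botrytis, and late killers could sit anywhere in your ranking.

1. Transfer equal plugs of Botrytis from every plate, including pathogen-only controls, onto fresh agar. Sample a consistent spot away from the yeast.

2. When control plugs are growing strongly, calculate vitality as 100 × treated regrowth/control regrowth, leaving out the plug. Zero points to killing. Check replicate agreement, and flag plugs carrying yeast, which could still be suppressing growth.

3. Meanwhile, repeat both measurements in triplicate with your isolate and at least one other, since a yeast may kill only one. Add a non-antagonistic yeast as your baseline. It alone may cut diameter by roughly a fifth.

4. Give the first places to yeasts that stop or greatly reduce regrowth of one isolate and inhibit the others above baseline. Fill up with other killers and your best reversible inhibitors. Verify identity and safety before ordering.

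5. Run randomized, replicated blocks with untreated plots, preferably under natural mixed infection. Include both kinds of yeast, as it remains unsettled whether killing gives better protection.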